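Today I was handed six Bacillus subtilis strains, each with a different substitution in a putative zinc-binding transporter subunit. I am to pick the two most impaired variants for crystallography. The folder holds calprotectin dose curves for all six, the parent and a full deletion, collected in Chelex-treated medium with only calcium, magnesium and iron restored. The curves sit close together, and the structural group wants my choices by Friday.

I can't rank variants until parent and deletion separate. Calprotectin also removes manganese, and that shortage could suppress every strain regardless of its zinc transporter. I'll redo the main titration with 25 µM manganese and zinc left out. That exceeds the roughly 17 µM manganese bound at 400 µg/mL. Then I'll rank growth at 10–12 hours relative to each strain's calprotectin-free wells, checking that zinc restores it. Since labs have had mixed outcomes, I'll first try parent and deletion alone to verify that they tolerate the manganese and actually diverge.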